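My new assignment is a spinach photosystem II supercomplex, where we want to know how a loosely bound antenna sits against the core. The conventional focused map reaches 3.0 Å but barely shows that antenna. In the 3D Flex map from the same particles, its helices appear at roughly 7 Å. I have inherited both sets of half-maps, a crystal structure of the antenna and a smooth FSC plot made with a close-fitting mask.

Those helices may be all I need, but that plot can't justify refining everything against the flexible map. A single motion model shaped both halves and could have given them common noise, which a close mask would miss if it lies in the background.

So I'll recalculate FSCs from both unfiltered pairs, with that mask and without any, through to Nyquist. Does only the flexible map's unmasked curve stay raised or rebound at high frequency? That would suggest overfitting, and I'd reject detail from that point on. If both do, I'll check for repeated particles.

Should the flexible map be suspect, I can still use it for the antenna, as long as 7 Å is well short of the trouble. I'd filter to 7 or 8 Å, fit the crystal structure with distance restraints and verify the helices, ignoring side chains. The full supercomplex would then be refined, with reference restraints, and validated against the 3.0 Å map.

A tail near zero, though no guarantee, would let me use the improved map to its local resolution. Either way, I'll report the curves and each region's source.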